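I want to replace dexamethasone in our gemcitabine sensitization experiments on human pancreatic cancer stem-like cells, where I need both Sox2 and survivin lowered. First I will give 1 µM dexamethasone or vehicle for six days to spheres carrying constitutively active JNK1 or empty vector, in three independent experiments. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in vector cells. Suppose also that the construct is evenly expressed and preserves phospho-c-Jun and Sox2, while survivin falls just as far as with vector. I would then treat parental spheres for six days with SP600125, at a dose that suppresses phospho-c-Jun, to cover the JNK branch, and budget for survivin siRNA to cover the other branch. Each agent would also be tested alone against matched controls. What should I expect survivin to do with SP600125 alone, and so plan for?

Preserved phospho-c-Jun shows that the construct works, and even expression makes it unlikely that survivin falls only in cells that missed it. The rescue of Sox2 supports placing Sox2 downstream of JNK. For survivin, I have learned that dexamethasone can lower it even while JNK1 signaling continues.

Does survivin need JNK when dexamethasone is absent? None of these groups tells me, because JNK activity falls only where the steroid is also present. Survivin might be indifferent to JNK. It might equally require JNK while dexamethasone also blocks its production at a later step. That second action would defeat the rescue and hide the dependence completely. The equal fall in both groups argues against two effects that simply add together, but it fits two effects that are each sufficient. Moreover, I restored only JNK1, whereas SP600125 inhibits the other isoforms and several unrelated kinases too.

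The biology gives me some reason to lean one way. Six days of JNK inhibition should lower Sox2 and weaken the stem-like state, and survivin commonly declines as cells differentiate or stop cycling. It could therefore fall without being a direct JNK target. Against that, SP600125 can hold cells in G2 or mitosis, when survivin is abundant, so neither the direction nor the size is assured.

If survivin does fall, assigning one agent to each branch would be a mistake. The inhibitor might already deliver both changes I need, and siRNA would add expense and transfection stress to a gemcitabine assay. Finding little extra sensitization from the siRNA could even persuade me that survivin was unimportant, when it had already been lowered.

I expect, with only modest confidence, that SP600125 alone will lower survivin along with Sox2, and I will plan provisionally around the single agent. I will run that arm and its vehicle control first, measuring both proteins in viable cells so that toxicity cannot pass for regulation. The siRNA money stays in reserve, to be spent only if survivin remains too high.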